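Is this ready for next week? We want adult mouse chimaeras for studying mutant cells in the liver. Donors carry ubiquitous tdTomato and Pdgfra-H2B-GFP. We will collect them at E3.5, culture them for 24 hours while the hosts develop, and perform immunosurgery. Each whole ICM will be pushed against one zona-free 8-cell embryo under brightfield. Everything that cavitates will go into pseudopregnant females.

Best answer. Look again at the waiting period, because it lets a mixed ball of cells sort into a structure with a front and a back. Once one side is an epithelium, the direction of contact can decide whether a partner engulfs it. Early cells can surround a polarised layer that they touch, whereas the epithelium they later form probably cannot spread over one.

After that extra day, your ICMs are roughly E4.5, with primitive endoderm on one face and epiblast on the other. Whenever you happen to present the epiblast, the endoderm will stay outside, where trophectoderm belongs. Such embryos pass your cavitation test and can implant, but do not reach term. You would waste donors, and might take the small litters as evidence that the mutation is harmful.

The plan needs one change: put the endoderm face against the blastomeres, with the epiblast away from them. Find it by GFP under a fluorescence stereomicroscope, as tdTomato lights both sides. Work in M2 with 300 µg/ml phytohaemagglutinin, and let the partners touch only after turning the ICM. Rinse in M2, move to KSOM under oil, and check the orientation again. Stain a pilot batch for CDX2 to confirm complete enclosure. Transfer the working batches to the oviducts of day-one recipients after about 24 hours, leaving out any with GFP-positive cells on the surface.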